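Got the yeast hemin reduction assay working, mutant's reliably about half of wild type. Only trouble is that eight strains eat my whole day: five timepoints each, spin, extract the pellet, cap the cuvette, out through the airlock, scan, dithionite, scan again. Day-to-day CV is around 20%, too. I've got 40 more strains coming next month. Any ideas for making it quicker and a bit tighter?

The biggest saving is to drop to one timepoint. Use your existing curves to choose the latest time at which wild type is still linear, and run that plus a time-zero blank to subtract. That cuts 40 samples to 16 for eight strains. Check first that this reproduces the twofold difference in your old data.

- Put wild type and your known mutant in every batch, and report percent of that day's wild type. This should cancel much of the daily variation.
- Stagger the starts and fix the interval from extraction to reading. If you put 40% pyridine on the cells, the signal can climb, probably through lysis. In that case, extract in 10% pyridine, 0.2 M NaOH for 1 to 2 minutes, spin, and bring the supernatant to 20%.
- Harvest at the same OD, use one medium batch, and check each fresh hemin stock's concentration.
- Replace full scans with readings at 540, 557 and 575 nm, and pipette dithionite from a fresh anoxic stock.
- Borrow a compact spectrometer for the chamber if you can, which removes the airlock trips. Otherwise, transfer four sealed cuvettes at a time on a fixed schedule.

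A plate reader inside the chamber would be faster still, but pyridine attacks polystyrene, so you would need compatible plates and seals.

At 14 new strains a day, two independent cultures of all 40 take about six days. Save full time courses for the hits and borderline strains, and keep the dithionite reading throughout, since it exposes strains that simply bind less hemin.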